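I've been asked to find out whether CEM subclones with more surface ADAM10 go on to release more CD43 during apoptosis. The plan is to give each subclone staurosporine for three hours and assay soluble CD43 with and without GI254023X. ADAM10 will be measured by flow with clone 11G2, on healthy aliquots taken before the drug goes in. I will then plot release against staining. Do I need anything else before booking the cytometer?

CEM cells, staurosporine and 11G2 together make me pause, because these cells lose nearly all staining with that clone once the drug makes them apoptotic. If I were staining at the three-hour harvest, I could not treat a low signal as a low amount of protein.

My antibody samples come out before treatment, though. The quantity I need is the starting level on healthy cells, and 11G2 is suitable for that. Whatever later happens to the epitope cannot alter a measurement I have already taken.

I'll stain intact cells from every subclone together, use the routine gate for cells negative for annexin V and active caspase-3, and subtract background from each median. For the other axis, I'll subtract CD43 release with GI254023X from release without it. That gives me the inhibitor-sensitive activity, which does not involve 11G2 at all.

There is no reason to order another antibody. I'll book the instrument and use the baseline 11G2 values as planned.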